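Two-tone suppression is meant to assess hair cells at one place in the chinchilla cochlea, by measuring how a second tone alters the electrical response to a probe. I read that closely spaced tones give a tiny signal, because the cells they isolate carry currents that are out of phase and largely cancel.

My other reading concerned brushing a rubber hand alongside a visible real one. A wrong-sided rubber hand feels less like one's own, yet touch still seems to occur on both. Averaging the two ratings can bury the ownership effect. In both cases something strong disappears into a total, through opposition in one and dilution in the other.

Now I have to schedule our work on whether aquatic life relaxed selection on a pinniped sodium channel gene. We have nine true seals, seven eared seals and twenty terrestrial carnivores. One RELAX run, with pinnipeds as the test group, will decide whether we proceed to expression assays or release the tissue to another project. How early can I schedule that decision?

That run fits one selection intensity, K, to two families, much as the electrode sums many cells. An unchanged family would weaken the signal as the touch rating does, and an intensified one would oppose it. We might give away tissue from the very animals whose gene is relaxed.

The comparison understates the danger, since one family can dominate the fit. The clade can show significant intensification while the other family is significantly relaxed, so even a tiny p-value won't justify an early decision.

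I'll book three runs: the provisional pooled one, true seals alone and eared seals alone. Each family keeps its internal branches and faces the same explicit terrestrial reference, with the other family unlabelled. The tissue decision goes after I've corrected for multiple tests and compared the two K estimates.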